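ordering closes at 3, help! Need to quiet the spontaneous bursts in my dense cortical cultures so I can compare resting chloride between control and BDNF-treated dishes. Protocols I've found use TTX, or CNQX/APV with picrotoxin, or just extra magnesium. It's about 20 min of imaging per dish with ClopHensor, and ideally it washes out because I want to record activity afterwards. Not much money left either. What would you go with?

Order TTX citrate, the water-soluble form, and use it at 0.5 to 1 µM. It reliably stops bursts in dense cultures and leaves GABA-A receptors unblocked. One milligram makes about three litres at 1 µM, so the smallest vial is plenty. Check now whether purchasing needs toxin paperwork.

1. Make a 1 mM stock in water, following your toxin handling rules, and freeze small aliquots.
2. Apply for about 10 minutes, until the ratio is steady, then image for your 20 minutes. Keep timing identical between groups, because chloride settles after silencing.
3. Wash with warm saline for 15 to 30 minutes, ideally by perfusion. Recovery can be slow, so use 0.5 µM if that silences them.
4. Try a spare dish first to see when bursts return, and use that wash time throughout.

If TTX can't be ordered today, or fast recovery matters most, raise magnesium to about 6 to 10 mM. It's almost free and washes out in minutes, though dense cultures may keep some firing. Use magnesium sulfate or compensate for the added chloride, and match osmolarity.

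If you can borrow them, 10 µM CNQX with 50 µM D-APV also stops bursts and washes out reasonably well, but costs more per dish. Leave out picrotoxin, since it blocks a conductance that helps set resting chloride and washes out slowly.

Use ClopHensor's pH readout to correct each cell, so that a BDNF-related pH shift doesn't pass for a chloride difference.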